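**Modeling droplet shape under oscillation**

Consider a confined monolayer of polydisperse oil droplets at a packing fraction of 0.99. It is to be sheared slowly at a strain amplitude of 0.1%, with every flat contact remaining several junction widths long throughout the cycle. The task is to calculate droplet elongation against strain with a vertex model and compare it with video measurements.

The neighbor-exchange cutoff needs attention when a dense layer yields. There, the classical junction-touching value misses yield elongations, and its prefactor should be fitted. Here, every contact stays long, so no exchange is approached and the droplets deform elastically. Either cutoff would give the same shapes.

Measure the packing fraction φ and number of droplets per area ρ, and set the usual ℓ = 2√((1−φ)/ρ). Apply the strain in small increments, relaxing the packing and recording elongation after each. Keep the classical cutoff and compare directly with the video.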